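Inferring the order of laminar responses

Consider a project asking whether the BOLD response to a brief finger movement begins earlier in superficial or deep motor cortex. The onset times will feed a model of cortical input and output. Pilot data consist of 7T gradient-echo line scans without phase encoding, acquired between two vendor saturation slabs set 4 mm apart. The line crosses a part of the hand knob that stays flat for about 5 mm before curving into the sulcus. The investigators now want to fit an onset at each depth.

The flat patch is only 5 mm wide, which is less than the 6–9 mm that standard slabs realistically deliver. Their gradual edges admit curving cortex, so a single readout position mixes several depths and can distort their onset order.

First measure the pilot setting's width on a phase-encoded image with functional timing. Scanners differ, and some need overlapping slabs even to reach 8 mm. Calibration starts at or slightly above the intended gap and enters overlap only while sufficient centre signal remains. Forcing these slabs to 4 mm, however, sacrifices much of the signal needed to fit onsets.

For this target, reacquire with four custom SLR bands. Place two sharp bands 3 mm apart (15 mm thick, time-bandwidth product 19, 7.8 ms, 110°). Cover the remaining tissue with two thick bands (120 mm, product 2.7, 3.8 ms, 120°), keeping their soft edges away from the line. Use root flipping to lower peak RF power and a TR near 250 ms to manage SAR.

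Expect about 4 mm, and check width, centring and fat every session. A sharper profile does not establish better functional sensitivity, so check temporal SNR before fitting.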